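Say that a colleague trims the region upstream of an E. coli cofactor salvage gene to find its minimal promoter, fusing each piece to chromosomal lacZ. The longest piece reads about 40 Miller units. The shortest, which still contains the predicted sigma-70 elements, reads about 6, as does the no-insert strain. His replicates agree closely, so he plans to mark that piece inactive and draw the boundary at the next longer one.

Each reading in this series is promoter activity added to the background of that particular construct. The background of a fragment can be as low as roughly half the no-insert reading. His shortest piece could therefore hold a weakened but functional promoter and still total 6 units. Close replicates cannot separate those two contributions, so the boundary is unresolved for now.

He should rebuild the shortest piece with thymine replacing the −11 adenine, leaving its ends and length alone. If it has several candidate −10 elements directed at lacZ, he should mutate them individually and all at once. He should then run the original piece, its mutants and the no-insert strain side by side in one host, from three or more independent cultures each. The intact mean minus the fully mutated mean estimates the remaining activity.

If there is no decrease, he should report no activity detected from those elements and go on to map start sites. If there is a reproducible decrease, the shortest piece still contains a promoter, and he should place the minimal promoter within it.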